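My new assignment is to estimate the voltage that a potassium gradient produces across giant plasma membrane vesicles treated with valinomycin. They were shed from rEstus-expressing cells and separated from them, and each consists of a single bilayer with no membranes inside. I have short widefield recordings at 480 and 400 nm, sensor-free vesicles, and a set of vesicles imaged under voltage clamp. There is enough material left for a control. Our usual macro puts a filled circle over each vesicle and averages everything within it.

The first thing to decide is whether filled circles will do. In living cells I would avoid them. Sensor in internal compartments, presumably endosomes and Golgi, can look dark at 480 nm while adding plenty of signal at 400 nm, so whole-cell ratios come out too depolarized by varying amounts. A sensor-free blank can't fix that, and I would have to measure only the outline found at 480 nm.

These vesicles, though, have no inner membranes to house that sensor. The sensor light in the middle of each circle comes from the top and bottom of the same bilayer, at the same voltage as the edge. I'll keep the macro and work through the ordinary analysis.

First, I'll discard about a second from the start of illumination to let photoswitching settle.

Second, I'll apply one circle per vesicle to both channels, making sure it takes in no neighbors.

Third, I'll estimate each channel's background from the sensor-free vesicles and form R = (mean F480 − background480)/(mean F400 − background400). This deserves most of my attention, because F400 is dim and a small subtraction error will move the answer.

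Fourth, I'll put the clamped vesicles through the same macro, after confirming that they were recorded with the same optics and buffered external pH. I'll fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and check that separate vesicles give nearly the same curve.

Fifth, I'll turn each experimental ratio into a voltage with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Anything close to a plateau gets marked as uncertain, since the ratio hardly changes with voltage there.

Finally, I'll give the spare vesicles 1 µM gramicidin in a sodium and potassium saline and check that they settle near 0 mV. Then I can report the whole-vesicle voltages and their spread.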